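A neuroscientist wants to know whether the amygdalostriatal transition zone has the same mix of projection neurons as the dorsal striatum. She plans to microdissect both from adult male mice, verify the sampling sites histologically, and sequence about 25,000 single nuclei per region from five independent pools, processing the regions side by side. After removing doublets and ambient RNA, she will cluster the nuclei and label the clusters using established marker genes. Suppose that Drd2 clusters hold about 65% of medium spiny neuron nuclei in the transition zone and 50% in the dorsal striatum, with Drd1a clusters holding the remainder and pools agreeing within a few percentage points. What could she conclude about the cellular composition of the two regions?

Nuclear counts could mislead if one neuron type were preferentially recovered or mislabelled. However, moving from 50:50 to 65:35 would require a nearly twofold recovery bias confined to one region. D1 and D2 medium spiny neurons have very similar nuclei, are distinguished by many genes, and were processed side by side, so any bias should be small and shared. The dorsal striatum also gives its expected even split, and the 15-point gap far exceeds the variation among pools.

She can conclude that the regions differ in adult male mice: the transition zone is enriched for Drd2 projection neurons, at nearly two per Drd1a neuron, against about one to one in the dorsal striatum.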